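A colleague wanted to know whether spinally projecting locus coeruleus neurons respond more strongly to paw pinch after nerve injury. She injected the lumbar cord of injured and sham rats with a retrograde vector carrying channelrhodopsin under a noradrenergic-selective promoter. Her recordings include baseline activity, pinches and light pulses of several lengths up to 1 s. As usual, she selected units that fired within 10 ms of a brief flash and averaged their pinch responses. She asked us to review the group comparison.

The selection needs redoing before the groups are compared, because units excited only by long pulses belong in the sample. Her rule probably drops a third to a half of the light-excited cells. Retrograde labelling produces weak photocurrents, which bring these slowly charging neurons to threshold late. She has therefore selected for strong expression, and any group difference in expression could distort the apparent injury effect. Setting slow units aside as ambiguous would lose the same cells.

The cutoff also offers little protection. Its purpose is to exclude indirect excitation, whereas driving these noradrenergic cells seems to suppress untransduced neighbours. We recommended the following.

1. Review two minutes of baseline per unit, and look for broad spikes and a burst followed by a pause on contralateral hindpaw pinch. In further sessions, search ventrally with light to find silent cells.
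2. Extract the 1 s trials. A suitable series has ten to twenty pulses at about 20 mW, separated by 15–20 s, or longer if recovery is slow.
3. Test each pulse's spike count against the second before it with a paired permutation test across trials. Tag consistent increases with matching spontaneous and evoked waveforms, fixing one threshold, such as p < 0.01, for both groups.
4. Call unaffected or inhibited units untagged where nearby responses prove illumination. Keep ambiguous for poor isolation, inconsistent responses or doubtful light delivery.
5. Describe latency, jitter and spike probability from twenty pulses each of 5, 20, 100 and 200 ms, given 3–5 s apart, without removing any tags.
6. Recompute the pinch comparison using all tagged units.

Other laboratories report mixed results, and the supporting evidence is limited, coming partly from young rat slices. She should verify the approach with dopamine β-hydroxylase staining for selectivity, opsin-free controls and collision tests on critical units. Since labelling is incomplete, she should not describe untagged cells as lacking a spinal projection.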